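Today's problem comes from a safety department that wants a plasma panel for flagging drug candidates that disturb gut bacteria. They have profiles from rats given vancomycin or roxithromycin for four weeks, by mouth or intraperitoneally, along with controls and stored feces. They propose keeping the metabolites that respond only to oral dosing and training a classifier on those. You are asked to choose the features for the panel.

A panel built that quickly could leave out the secondary bile acids, which are the very compounds bacteria make. It might then pass candidates that really do disturb the gut.

Why? Both drugs can lower secondary bile acids after injection, typically less than after oral dosing. Roxithromycin is known to enter the gut. Vancomycin leaves mainly through the kidneys, but that doesn't exclude enough reaching the intestine to matter. So you must test the injected arms before letting them veto any feature.

First, check the design. You want a vehicle for each route and repeated samples, say days 7, 14 and 28, with consistent fasting and clock time. Judge group size from pilot variance, because control cholic acid can span three orders of magnitude.

Second, measure drug and community composition in the feces, including those from injected rats. Remember that metabolites can move while composition hardly does.

Third, divide each value by the concurrent untreated median and take log10. Fit treatment and day as fixed effects, with animal random, and contrast every arm against its vehicle.

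Fourth, cluster the responsive metabolites' t-values using Ward's method. Here is the decision that matters most. If an injected arm sits among the oral arms, with several secondary bile acids repeatedly down, it cannot be your systemic baseline. Keep those shared bile acids as candidates.

Fifth, look at kidney injury markers before accepting hippuric acid. It tends to fall whichever route you use, it needs host glycine conjugation, and vancomycin can damage kidneys.

I would also include taurine-conjugated primary bile acids. Their rise is more selective for gut exposure, but don't require it, since injected vancomycin may not produce it.

Finally, the evidence here is thin and comes from male rats. Validate your panel against fecal measurements for other drugs before anyone screens with it.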